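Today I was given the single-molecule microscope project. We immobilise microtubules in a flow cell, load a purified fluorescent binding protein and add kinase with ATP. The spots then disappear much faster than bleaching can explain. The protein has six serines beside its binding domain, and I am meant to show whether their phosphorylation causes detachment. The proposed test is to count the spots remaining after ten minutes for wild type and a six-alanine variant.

A vanished spot doesn't tell me why the molecule left. Six alanines might abolish the trigger but also weaken attachment, emptying the field just as wild type does. Fewer substitutions might leave molecules firmly bound and unable to respond.

I should purify partial variants in the first batch, whatever the six-alanine protein turns out to do. The most important one lacks just the conserved serines matching the kinase's consensus. Around it I'll build overlapping doubles, a version with one extra neighbour changed, and one changing only the leftover serines. Glutamates at the consensus positions should favour detachment, provided they mimic phosphate adequately.

For each protein I'll record bleaching-corrected dwell times with and without kinase, then follow up the one that persists longest with kinase present. Separate kinase reactions will show how much phosphorylation remains.

Support for this kind of masking is slim and comes from another system, but my kinase-free channel tests it directly. If a subset stays put while the six-alanine protein leaves even there, the extra changes have bypassed the switch.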